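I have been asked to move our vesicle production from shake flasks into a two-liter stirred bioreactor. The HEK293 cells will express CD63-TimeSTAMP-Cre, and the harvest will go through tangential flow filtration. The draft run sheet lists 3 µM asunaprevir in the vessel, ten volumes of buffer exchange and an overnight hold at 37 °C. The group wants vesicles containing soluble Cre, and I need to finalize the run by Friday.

First I'll strike asunaprevir from the vessel recipe. Ten volumes of exchange looks reassuring, but vesicles formed under the drug remain almost wholly uncleaved after purification. Trapped inhibitor is only a possible explanation, so I can't count on better filtration to help.

Won't Cre fall off before it is packaged? Some will, but the linker seems slow enough that a useful share gets sorted first.

The overnight hold can go too, since even drug-free vesicles gain no free cargo once isolated. I'll harvest around 48 hours after transfection, filter and freeze.

The evidence is narrow and may not cover our reactor, so I need a pilot. One side flask gets 3 µM drug as my uncleaved reference. I'll blot equal particle counts, compare the 38 kDa Cre band with the 100 kDa fusion, and judge by free Cre per particle. An aliquot sampled before and after 24 hours at 37 °C will check my decision about the hold.

If yield disappoints, I'll propose a DnaB mini-intein linker carrying C1A and S155D.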